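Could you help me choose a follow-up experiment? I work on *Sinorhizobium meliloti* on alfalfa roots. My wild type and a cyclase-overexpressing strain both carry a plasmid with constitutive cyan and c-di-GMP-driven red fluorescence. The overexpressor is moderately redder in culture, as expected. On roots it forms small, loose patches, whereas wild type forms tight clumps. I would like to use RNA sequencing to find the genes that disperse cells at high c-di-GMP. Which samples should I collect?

First establish that the dispersal happens without that plasmid. Your overexpressor induces the sensor most, so any side effect would be strongest there, and you could spend your budget profiling an artifact. A modest signal in culture does not exclude this. The evidence comes from one sensor in another symbiont, and the cause is untested, so here is how I would check.

Rebuild both strains with constitutive GFP in place of the sensor. Inoculate separate seedlings with all four versions at matched doses and image them at one time point. Assign most plants to GFP, and take your areas and counts from those, keeping zeros.

Compare area, number and compactness between versions, overexpressor first, since a match in wild type cannot vouch for it. If they differ, use constitutive mCherry to see which construct is the odd one out. Interpret background-corrected red/cyan ratios on roots only for strains that match.

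If the plainly labeled overexpressor clumps well, drop the search for dispersal genes. If it still scatters, test whether a heterologous phosphodiesterase restores clumping against an empty-vector control. Then collect RNA from roots carrying the sensor-free wild type, overexpressor, rescued strain and vector control.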